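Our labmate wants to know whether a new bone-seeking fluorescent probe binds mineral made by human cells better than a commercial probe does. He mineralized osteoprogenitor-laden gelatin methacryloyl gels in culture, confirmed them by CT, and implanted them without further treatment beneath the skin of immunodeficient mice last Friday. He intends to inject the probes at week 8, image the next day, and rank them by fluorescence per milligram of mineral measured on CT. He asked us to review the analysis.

Most people would let the implants mature, expecting more mineral for the probes to bind. These gels received no BMP-2, however, and their mineral may resorb from about week 5. Both probes could then look useless, and he would be dividing by nearly zero. He should inject and image within weeks 1–3, confirming the target by CT just before dosing. If week 8 is essential, he needs fresh implants with BMP-2, accepting that some mineral may be host-made. The window is only loosely established, so weekly scans of spare implants should check it.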